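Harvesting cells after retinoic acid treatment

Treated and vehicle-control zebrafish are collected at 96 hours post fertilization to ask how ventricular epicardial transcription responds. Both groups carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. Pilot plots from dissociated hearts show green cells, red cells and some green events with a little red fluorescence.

1. Locate the two-color cells before rejecting them, because some ventricular epicardium is weakly mCherry-positive. Examine intact, same-stage hearts from both groups in sensitive, single confocal planes to separate surface cells from muscle.
2. If they are epicardial, keep them with the other live, EGFP-positive singlets. A green-only gate would thin out the ventricular cells under study and probably overweight the outflow tract, while general epicardial markers would still look fine.
3. Compare each group's sorted double-positive fraction with your images, since doublets remain possible and evidence on the loss is limited.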